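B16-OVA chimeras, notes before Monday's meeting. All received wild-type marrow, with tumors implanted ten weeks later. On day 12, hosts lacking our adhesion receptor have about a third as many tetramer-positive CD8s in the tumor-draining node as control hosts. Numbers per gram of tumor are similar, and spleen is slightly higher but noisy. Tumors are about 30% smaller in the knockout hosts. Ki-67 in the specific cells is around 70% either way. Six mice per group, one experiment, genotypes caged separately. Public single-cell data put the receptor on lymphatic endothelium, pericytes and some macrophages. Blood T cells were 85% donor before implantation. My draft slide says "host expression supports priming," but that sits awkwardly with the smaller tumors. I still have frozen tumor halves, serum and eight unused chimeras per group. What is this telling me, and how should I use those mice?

My best bet is altered trafficking or retention in the node. Similar Ki-67 and tumor infiltration argue against a major priming defect, although day 12 is late to judge. Smaller tumors could also supply less antigen, and that 30% difference could be a cage effect. I'd retitle the slide "Host receptor loss reduces specific CD8 numbers in draining nodes of chimeras."

1. Reanalyze first. Plot node counts against tumor size, marking cages, and check total cells and CD8s, since a general drop suggests an entry or node size problem. Separate donor from host cells if your panel allows.

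2. Stain the frozen tumors for the receptor with CD31, LYVE-1, NG2, F4/80 and CD8. This shows which cells express it and where T cells sit. Host macrophages can survive irradiation, so they remain candidates. Save the serum.

3. Use all sixteen mice in one experiment, mixing bedding beforehand or cohousing females. Implant tumors, measure blind, and transfer about a million dye-labeled, congenically distinct naive OT-I cells on day 9. Harvest draining and contralateral nodes, blood, spleen and tumor on day 12.

Less division would support impaired priming or antigen delivery. Equal division with fewer cells in the node and more outside suggests poor entry or early exit, and you could test exit next with FTY720. If draining nodes outgrow contralateral ones only in controls, confirm against tumor-free chimeras and check unirradiated mice, since a lymphocyte trapping defect might appear only after irradiation. OT-I cells can affect growth, so the tumor size claim needs its own repeat.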